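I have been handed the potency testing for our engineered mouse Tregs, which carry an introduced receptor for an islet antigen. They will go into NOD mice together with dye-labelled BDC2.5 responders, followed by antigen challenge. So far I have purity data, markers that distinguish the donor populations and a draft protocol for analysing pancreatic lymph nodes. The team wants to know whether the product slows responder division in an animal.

The usual assay takes the draining node once, early, and its flaw is that it misses every cell that has already left. Control responders divide and move on, whereas antigen-specific Tregs appear to keep them in place. Since Tregs can begin dividing roughly a day late, that holding effect may show first. I could reject a good product because its nodes contain more responders with less dye.

What I need most is several days and several organs. I will pilot responders alone to see when they divide, reach the spleen and decline in the node. Days 3, 4 and 5 are my starting guess, with at least three to five mice per arm on each day.

From every mouse I will take pancreatic nodes, spleen, an inguinal node for comparison and, if recovery allows, pancreas. Counting beads will give me absolute responder totals, with the engineered cells excluded.

Next I will fit generations for each site and day and calculate expansion as ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the count in generation i. That also misses emigrants, and I will drop it wherever undivided or divided cells are too few. By around nine divisions the dye stops resolving, which could shrink late differences.

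Annexin V and a viability stain will tell me whether death explains missing cells. As this is a Th1 response, I will include CXCR3 to look for altered homing.

I will call division reduced if counts are down across organs, dilution is less and apoptosis is unchanged. Divided cells piling up only in the node would suggest retention, especially if control nodes are already emptying.

Retention has only been inferred, in one infection model, so I want a check. Two extra arms, with and without product, will get FTY720 daily from just before challenge to block exit. That comparison is unproven, but if divided responders are nearly absent from spleens and the deficit persists, egress is an unlikely explanation.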